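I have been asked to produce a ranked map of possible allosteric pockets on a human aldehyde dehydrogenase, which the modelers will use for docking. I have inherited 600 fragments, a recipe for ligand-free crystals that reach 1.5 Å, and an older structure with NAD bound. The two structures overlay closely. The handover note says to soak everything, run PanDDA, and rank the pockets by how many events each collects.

My ranking will only mean something if the events are ligands. PanDDA flags departures from the average density, so a loop that wanders without NAD could become my top pocket and send the modelers after nothing. Neither the resolution nor the overlay excludes that, since an overlay ignores residues nobody could build.

I'll compare the cofactor sites for missing residues, weak density and high B-factors. If NAD orders that region, or I can't tell, I'll co-crystallize with it. Keeping every pocket open is tempting for a survey, but nobody needs the NAD pocket here, and its binders would probably be unselective.

I'll start with 5 mM NAD and no substrate or inhibitor. Occupancy is roughly L/(L + Kd), with L the free NAD in the drop, and I want over 95%. If a mock soak weakens the NAD density, I'll supplement the soaks too.

This approach rests on little evidence, so I'll pilot about 40 solvent-only crystals plus some fragments, watching for repeated loop events. Then I'll screen, and rank pockets by inspected ligands.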